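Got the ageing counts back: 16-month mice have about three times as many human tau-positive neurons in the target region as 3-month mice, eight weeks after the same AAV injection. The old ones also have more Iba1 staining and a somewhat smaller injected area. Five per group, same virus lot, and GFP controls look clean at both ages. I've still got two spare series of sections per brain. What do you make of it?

It looks like a real age effect, but I wouldn't call it tau transfer yet. Clean GFP controls make lipofuscin unlikely, but they only test for vector leak from healthy axons. The smaller injected area and extra Iba1 could mean that tau is killing more donor neurons in old mice, and dying terminals may release vector that transduces the target cells. That route isn't proven, but check it first. Greater tau transfer or slower clearance in old recipient neurons would give the same counts.

I'd use the remaining tissue this way.

1. Stain one series for human tau, NeuN and Iba1, including the injection site, with both ages in one batch and a lipofuscin quench. This confirms that the cells are neurons and, against the uninjected side, shows whether the smaller area reflects donor neuron loss, which could release either tau or vector.
2. Use the other for vector RNA in situ hybridisation with human tau staining, testing a section or two first. Vector RNA in the tau-positive cells points to transduction, while protein without it is your best evidence of transfer. If the RNA hasn't survived, use the rest for AT8 or MC1 to see whether the tau is pathological, though that won't show where it was made.

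Count blind and report both raw counts and counts normalised to transduced donor neurons, with the mouse as the unit. Give donor survival too, since cell loss inflates that ratio. Five per group is reasonable for a threefold effect, provided one or two animals aren't carrying it.

Iba1 rises with age anyway, so compare it with your old GFP controls before linking it to tau. Showing that microglia drive the difference would take a new cohort with depletion, for example using PLX5622.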